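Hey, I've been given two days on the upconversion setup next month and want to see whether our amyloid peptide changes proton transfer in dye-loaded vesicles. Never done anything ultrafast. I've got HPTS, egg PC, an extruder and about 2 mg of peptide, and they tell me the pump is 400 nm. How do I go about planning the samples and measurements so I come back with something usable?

Aim for one solid comparison, vesicles with and without peptide, and check for leakage beforehand. Trapped HPTS can transfer its proton more slowly than free dye, probably through membrane contact, so a peptide that merely releases it could seem to speed up transfer.

Hydrate egg PC at 40 to 50 mM with 5 mM HPTS in 10 mM MES, 50 mM NaCl, pH 6. That keeps the dye protonated for 400 nm excitation. Avoid acetate, which accepts the proton. Extrude 21 times through 100 nm pores, then remove free dye shortly before measuring, on a Sephadex spin column in osmotically matched buffer. Aim for about 20 mM lipid and a dye absorbance of 0.2 to 0.5 in 1 mm.

At one peptide per 100 lipids, a 300 µL sample takes about 0.25 mg of a 4 kDa peptide, so budget for five samples and keep the rest for tests. Ask now about cell volume, since a flow cell could swallow everything, and request a rotating or translated one. Keep the peptide's preparation and incubation time fixed.

Before your slot, record ordinary emission spectra, looking for a change in the 445/510 ratio, and measure escaped dye with a centrifugal filter. If more than about 10% leaks over a scan's duration, use less peptide. Try TCSPC too if available, since it catches slow, membrane-bound dye and is your fallback if upconversion is too weak.

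On day one, have your host set magic-angle polarization and measure the instrument response using water Raman scattering. Run free HPTS first, expecting a main decay near 90 ps at 445 nm and a matching rise at 515 nm. Then measure vesicles with and without peptide. The peptide-free baseline may be nearer 200 ps, so check for external dye if it matches free HPTS. Use 100 fs steps around time zero and logarithmic steps out to at least 1 ns, allowing an hour or two per sample.

Spend day two on independent preparations and a free dye plus peptide control. Save every scan separately so you can spot bleaching, and overlay the traces before you leave. Identical traces won't rule out an effect at the membrane surface, which needs a lipid-tethered probe.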